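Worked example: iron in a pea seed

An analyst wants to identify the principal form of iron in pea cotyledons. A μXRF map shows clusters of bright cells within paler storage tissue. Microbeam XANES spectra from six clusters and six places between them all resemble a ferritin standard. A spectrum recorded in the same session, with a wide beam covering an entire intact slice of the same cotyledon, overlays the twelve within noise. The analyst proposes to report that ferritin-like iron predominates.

Before extending point measurements to a tissue, ask whether they could have missed much of its metal. This happens when only enriched places yield usable spectra. Sites between the bright clusters may then echo the clusters, while a dilute and chemically different pool escapes notice.

Here the wide beam has already answered the question. It sampled iron across the entire slice, faint regions included, and returned the same spectrum. A large pool with a distinct spectrum would have pulled it away from the point measurements. The slice was also intact, so grinding cannot have altered the binding.

The analyst should therefore proceed in the ordinary way. The spectra are calibrated against an iron foil, normalized consistently and fitted as linear combinations of the same standards. After inspecting the residuals, the analyst reports the fractions with their uncertainties and shows the overlaid curves. The conclusion that ferritin-like iron predominates in the cotyledon is sound, subject to the usual limit that XANES may miss minor components. The map then shows where that iron is concentrated.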